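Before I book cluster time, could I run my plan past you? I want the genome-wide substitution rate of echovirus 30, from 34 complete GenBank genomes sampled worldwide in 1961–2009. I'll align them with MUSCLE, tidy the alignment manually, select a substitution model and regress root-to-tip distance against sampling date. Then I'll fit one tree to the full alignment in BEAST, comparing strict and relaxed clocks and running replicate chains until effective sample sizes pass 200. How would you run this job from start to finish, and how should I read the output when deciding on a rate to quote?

Let's start with what this workflow was built for: sequences such as single viral genes, where every site shares one genealogy. Do our genomes have that property? Enterovirus B types recombine frequently, and echovirus 30 lineages replace their nonstructural regions within years. Our genomes share capsid ancestry, but across five decades their P2 and P3 regions will have come from different donors.

One tree would treat that imported divergence as accumulated substitutions, distorting both rate and root age. A relaxed clock could disguise this as rate variation, and effective sample sizes above 200 would only show that we had sampled the wrong model well.

So we align by codon, check dates, and remove duplicates and heavily passaged strains. We then screen with RDP or GARD and compare P1, P2 and P3 trees, expecting conflict. For VP1, or a breakpoint-free P1, we select a model, run the root-to-tip regression and confirm temporal signal by date randomisation. Only then do we run replicate BEAST chains, comparing clocks by marginal likelihood.

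We should quote that region's median rate and 95% HPD interval, probably a few times 10^-3 substitutions per site per year as a rough expectation, and label it a capsid rate. Other blocks need their own trees and may prove undatable. The single-tree genome-wide figure isn't one we should quote.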